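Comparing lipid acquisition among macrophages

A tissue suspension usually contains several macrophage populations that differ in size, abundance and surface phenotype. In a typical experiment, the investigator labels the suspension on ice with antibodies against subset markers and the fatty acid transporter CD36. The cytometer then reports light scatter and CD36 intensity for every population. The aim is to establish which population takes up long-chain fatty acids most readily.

The labeling takes place on ice, whereas uptake happens at 37 °C. Surface antibodies miss receptor inside the cell, and MHCII-high peritoneal macrophages gain surface CD36 within 20 minutes of warming. A cold ranking can even be backwards. In the naive mouse peritoneum, small MHCII+CD206+ cells stain more weakly than large F4/80-high residents but accumulate more BODIPY C16.

Predict from the broader metabolic program instead of brightness or size. Stain fixed, permeabilized cells for CPT1A and SDHA, which mark catabolism, and for ACC1 and G6PD, which mark anabolism. The high-uptake peritoneal subset favors the first pair, has greater mitochondrial potential, and expresses more Cd36 and Pparg RNA.

Then incubate live cells with 5 µM BODIPY C16 in RPMI containing 0.5 mM BSA for 20 minutes at 37 °C. Wash cold, stain, acquire immediately, and compare subsets within each animal. Also compare CD36 on warmed and chilled aliquots, subset by subset.

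Internalization remains an unproven explanation, and other tissues or inflamed animals need their own uptake measurements.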